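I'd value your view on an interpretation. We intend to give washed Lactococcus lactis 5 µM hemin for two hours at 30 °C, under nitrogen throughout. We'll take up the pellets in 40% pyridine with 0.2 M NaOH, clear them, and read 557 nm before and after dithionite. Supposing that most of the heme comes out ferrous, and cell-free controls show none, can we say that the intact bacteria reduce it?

Your claim concerns undamaged cells, but the evidence will come after a treatment they may not withstand. Injury can open a second route to the same readout. Pharmacologists meet this with direct activators of AMPK, a cellular energy sensor. High doses can hamper mitochondria and activate it through stress, and deleting the sensor can't distinguish the routes because both need it.

Your cell-free control has that blind spot, since omitting bacteria removes both their activity and their contents. In yeast, contact with 40% pyridine causes a mounting ferrous signal, probably from reductants let out through damaged membranes. For Lactococcus this is only a suspicion, but your result could overstate the activity or even invent it.

Before making the claim, limit the pyridine that the bacteria encounter. Try 10% in 0.2 M NaOH for 1–2 minutes, pellet immediately, and increase to 20% in the supernatant alone. Compare this with 20% and 40% extractions, choosing the lowest with consistent repeat scans and adequate recovery. Even a steady reading could hide rapid reduction during extraction, so sample from time zero over several hours, and base your claim on the slope of percent reduced.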